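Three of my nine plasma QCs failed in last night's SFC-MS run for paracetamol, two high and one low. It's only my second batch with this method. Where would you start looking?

I'd start with the internal standard areas, plotted in injection order, and the chromatograms of the three failures. Assuming you mean two read above nominal and one below, that suggests imprecision, and on a second batch my first suspect is sample preparation.

If the internal standard is off in those QCs while paracetamol matches the passing replicates, suspect its addition, and use a repeating dispenser next time. If only paracetamol is off, suspect the plasma aliquot. Thaw fully, vortex, spin down any clots and reverse pipette. Check the integration too, since inconsistent baselines are the easiest thing to fix.

If both areas jump around, look at the injection and spray. Check for bubbles in the syringe, low vial volumes, and unsteady back pressure or make-up flow, then purge the autosampler and make-up pump. If an erratic peak elutes early, in mostly CO2, the spray may be pulsing despite the make-up flow, so try a higher starting modifier percentage if retention allows. Split or broad peaks suggest too much water or methanol in the extract, so try 1 to 2 µL in acetonitrile. Paracetamol-d4 is worth using if you aren't already.

The quickest way to separate these is to reinject all nine QCs, plus six injections of one pooled extract. If the same three fail and the replicate ratios agree within about 5%, the problem is in the extracts. If the failures move or the replicates scatter, it's the instrument. If fresh extracts also fail, prepare new QCs and check their stock against the calibrator stock.

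If you meant two high-level QCs and one low-level QC, check the direction of the errors. A shared bias points to stocks or spiking, while high QCs reading low may mean saturation. Check the calibration residuals and that you're using suitable weighting, usually 1/x².

The run may still pass. Under ICH M10, you need two thirds of QCs, and at least half at each level, within 15% of nominal. With three levels in triplicate, one failure at each passes, but two at one level means repeating the batch.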